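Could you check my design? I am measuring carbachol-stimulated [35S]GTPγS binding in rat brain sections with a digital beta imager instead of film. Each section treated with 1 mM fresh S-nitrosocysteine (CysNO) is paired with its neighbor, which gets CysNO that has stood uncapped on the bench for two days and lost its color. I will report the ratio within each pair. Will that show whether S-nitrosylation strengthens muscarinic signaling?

Not yet, because your denominator may be inhibited. CysNO aged in light and air can nearly abolish receptor-stimulated binding, inflating your ratio on any detector. Use untreated neighbors as the reference, add pH-matched vehicle, and subtract each treatment's own basal binding. Evidence on aged stocks is limited, so test yours separately on several receptors, including adenosine A1, which fresh donor barely affects. General loss disqualifies it. For specificity, check that 1 mM dithiothreitol during labeling reverses the fresh effect and that fresh S-nitrosoglutathione reproduces it. Both support S-nitrosylation without excluding S-thiolation.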